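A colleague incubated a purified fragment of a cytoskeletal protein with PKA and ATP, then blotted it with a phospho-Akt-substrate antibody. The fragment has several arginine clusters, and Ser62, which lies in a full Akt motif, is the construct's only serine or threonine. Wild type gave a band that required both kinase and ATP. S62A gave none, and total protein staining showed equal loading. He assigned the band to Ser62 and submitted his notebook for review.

The assignment is sound. The question to ask with this antibody is whether other phosphorylated basic sites could contribute. It can tolerate a missing −5 arginine, so a protein phosphorylated at several such sites may keep its band until they are mutated together.

That cannot happen in this fragment. PKA phosphorylates serine and threonine, and Ser62 is the only such residue available. The other arginine clusters have no acceptor to go with them. One substitution should therefore erase the signal, and there are no combined mutants to make.

The routine controls cover the remaining concerns. Dependence on kinase and ATP shows that the antibody is reporting phosphorylation, while equal staining rules out missing protein as the reason for the empty lane. He can quantify phospho-signal relative to total fragment, repeat the reaction as usual and write up the result.

His conclusion should say that PKA phosphorylates this fragment at Ser62 in vitro and that this site accounts for the band. The notebook entry is approved.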